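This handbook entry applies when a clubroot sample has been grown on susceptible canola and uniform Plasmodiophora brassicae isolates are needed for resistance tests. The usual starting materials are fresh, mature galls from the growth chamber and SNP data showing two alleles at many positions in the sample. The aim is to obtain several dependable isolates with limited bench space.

1. Found each isolate on one intact, spore-filled host cell, freed by enzyme digestion. Its thousands of spores usually establish infection, whereas lone spores mostly fail, and one genotype probably dominates them.
2. Pass the cell through clean water drops until no loose spores remain, since these could introduce other genotypes.
3. Vortex it gently with beads to release the spores, and inoculate one pot of susceptible seedlings.
4. Sequence each isolate beside its parent, because some remain mixed. Accept about 1% or fewer mixed SNP calls, and otherwise re-isolate.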